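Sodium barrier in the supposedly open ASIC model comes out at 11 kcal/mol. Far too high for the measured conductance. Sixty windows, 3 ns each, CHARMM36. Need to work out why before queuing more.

My first suspect is that the pore has narrowed or partly dried, so I'm no longer sampling an open channel. I can check that with the existing trajectories by plotting pore radius, water density and sodium coordination against z, comparing the starting model with the equilibrated structure and barrier windows. I'll look for lipid tails entering between the helices too. If the pore closed during equilibration, I'll rehydrate it and hold the transmembrane backbone at about 1 kcal/mol/Å², recognizing that the profile then depends on those restraints.

Next is sampling, since 3 ns is short, especially for windows seeded from a pull. I'll discard the first nanosecond, compare the remaining halves and check overlap at the peak. A falling barrier or mismatched bulk plateaus would point this way. I also need to confirm that z is measured relative to the pore and that the lateral restraint keeps sodium on the intended path.

If the pore is wet and the profile stable, the peak's location should help. A barrier at or below the GAS belt makes me question the model, particularly if it derives from the toxin-bound open structure, which lacks the N-terminal re-entrant loop resolved later in resting and desensitized channels. A climb out of a deep well beside acidic residues suggests either sodium overbinding or a need for a second ion. That means checking that the sodium NBFIX terms loaded, then trying a second sodium nearby.

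For now, I'll queue only six to eight windows across the peak, 20 ns each, from both the current coordinates and a rehydrated, restrained open pore. If both barriers fall, sampling was the main problem. If only the restrained one falls, it was pore geometry or wetting. If neither does, I'll count crossings at 300 to 500 mV before switching models. At 10 pS and 500 mV, I'd expect roughly three per 100 ns, so that test needs several hundred nanoseconds.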